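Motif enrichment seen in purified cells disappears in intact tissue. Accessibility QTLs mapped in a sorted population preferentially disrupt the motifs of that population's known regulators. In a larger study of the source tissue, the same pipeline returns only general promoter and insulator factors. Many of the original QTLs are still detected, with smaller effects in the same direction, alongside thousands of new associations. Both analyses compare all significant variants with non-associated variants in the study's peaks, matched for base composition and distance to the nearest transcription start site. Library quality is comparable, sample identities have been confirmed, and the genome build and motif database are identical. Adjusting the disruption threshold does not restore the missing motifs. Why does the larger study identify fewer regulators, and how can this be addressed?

The tissue analysis most likely dilutes each regulator by pooling QTLs from many cell types. In the sorted population, all variants were tested in a setting where the same factors were active. In tissue, those QTLs are a minority among thousands from other lineages and shared elements, where the same motifs are mostly unbound. Promoter and insulator factors act in every cell, so their enrichment survives. For illustration, a threefold enrichment confined to a tenth of the QTLs becomes about 1.2-fold overall. The smaller, concordant effects indicate that the original biology is still present.

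The quickest check is to restrict the tissue analysis to peaks open in the sorted population, ideally distal ones specific to it, drawing both QTLs and controls from that set. If the enrichment returns, pooling was responsible. Compare odds ratios and confidence intervals, since the subset will have less power.

Then extend this to the other lineages. Assign peaks using a single-cell ATAC reference or sorted profiles, keep shared peaks separate, and test within each class. Use five to ten controls per QTL from the same class, adding allele frequency and peak accessibility to the matching. Count one likely causal variant per independent signal, because a larger study also brings more significant passengers in linkage disequilibrium. If that step alone restores the motifs, passengers were a major contributor. Correlating motif score changes with signed allelic effects gives a useful second test.

If enrichment remains weak, bulk measurement may be preferentially losing the cell-specific QTLs. Check whether the original motif-disrupting variants are overrepresented among those that failed to replicate. If so, use effect estimates for all variants in the relevant peaks instead of a significance cutoff, or test genotype interactions with estimated cell fractions, which usually needs hundreds of donors.

Without a suitable reference, you can group peaks by their covariation with lineage markers across samples. For rare populations, sorting or single-nucleus ATAC on pooled donors is the more dependable fallback.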